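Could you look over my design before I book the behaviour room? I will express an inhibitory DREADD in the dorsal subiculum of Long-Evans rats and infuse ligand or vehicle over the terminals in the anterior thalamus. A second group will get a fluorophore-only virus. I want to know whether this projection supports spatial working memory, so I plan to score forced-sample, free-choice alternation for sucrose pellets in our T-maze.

Book time to pretrain and test a rotated version too. Standard alternation misses the deficit from inhibiting this pathway, probably because rats fall back on cues within the maze. Use a cross maze with room landmarks in view. After each sample, remove the rat and turn the maze 90° or 180°, varying angle and direction unpredictably. Always start from the room's south, block north, and reward the room location opposite the sample. Test both groups on both versions under ligand and vehicle, with delays matched and order counterbalanced.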